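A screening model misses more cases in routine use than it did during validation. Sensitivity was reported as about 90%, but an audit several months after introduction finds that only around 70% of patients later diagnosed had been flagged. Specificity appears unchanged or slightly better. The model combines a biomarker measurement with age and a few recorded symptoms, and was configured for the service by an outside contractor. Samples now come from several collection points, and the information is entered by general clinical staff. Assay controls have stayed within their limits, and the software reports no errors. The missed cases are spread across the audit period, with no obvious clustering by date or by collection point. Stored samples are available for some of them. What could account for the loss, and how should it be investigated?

My best bet is that symptoms are being under-recorded, with blanks treated as "absent". Lower sensitivity with equal or better specificity suggests that scores have shifted down or the threshold has shifted up, and the even spread points to something built into the service. In order of likelihood, I would consider these causes:

1. Symptom entry may be less complete than in the study. Compare symptom frequencies with the validation data, and entries with clinical notes. The fix is a required yes, no or unknown response, clear definitions and a validated way of handling unknowns.
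2. The contractor may have used the wrong threshold, units, transformation or coefficients, none of which need trigger an error. Correct the configuration against the original specification.
3. Routine cases may be earlier or milder, or the audit may count disease that developed after screening. Compare severity and time to diagnosis, and reanalyse using the validation definitions. A real difference calls for a locally validated threshold, at some cost in specificity.
4. The biomarker may read low because of transport delays, tube type or a different assay calibration, which routine controls can miss. Tighten handling or align the assay with the original method.

Start with the configuration because it takes only an afternoon. Enter 20 to 30 validation records through the live entry screen, including some near the threshold and some with blanks, and compare both scores and flags with the original model.

Next, rescore the missed cases using symptoms from notes made at screening, ideally extracted blind to outcome alongside some detected cases and non-cases. See how many cross the threshold.

If a gap remains, compare case mix and retest stored samples by the validation method. Higher results suggest assay bias, but agreement cannot exclude degradation before storage, which needs fresh split samples processed promptly and after routine transport.

If everything checks out, the original 90% was probably optimistic, particularly if the threshold was chosen on the same data. Meanwhile, tell clinicians that a negative screen does not exclude disease, and rescore earlier negatives once any fault is fixed.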